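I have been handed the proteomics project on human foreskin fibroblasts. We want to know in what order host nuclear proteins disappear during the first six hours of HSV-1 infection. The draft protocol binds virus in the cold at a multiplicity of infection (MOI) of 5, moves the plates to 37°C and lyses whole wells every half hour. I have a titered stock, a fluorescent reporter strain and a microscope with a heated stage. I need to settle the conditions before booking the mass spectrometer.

Each lysate has to represent one stage, but under this draft I should expect cells to begin viral expression over roughly three hours. Successive protein losses could then look simultaneous. An acid wash is unlikely to help, because much of the variation apparently arises after the genome enters the nucleus. Temperature is my best tool, followed by dose.

1. I will use an MOI of about 20. The infected fraction, 1 − exp(−MOI), already exceeds 99% at 5, but extra virus shortens the gap between the first cell and the median cell. It barely tightens the middle half.
2. I will bind for one hour at 4°C, rock every 15 minutes and wash once with cold PBS.
3. I will jump to 39°C at time zero, which is the change that matters most. Small chambers get one volume of ice-cold medium to prevent overheating, then immediately four volumes at 42°C. For my larger wells, I will check the resulting temperature in a dummy well.
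4. I will hold 39°C throughout, including during handling, since running a few degrees below 37°C can delay onset by over an hour.
5. I will skip serum starvation, which is unlikely to add anything, and collect time-matched mocks at 39°C, because heat changes host expression.

Support comes from Vero cells and mainly from a heat-responsive CMV promoter, so I need a fibroblast pilot at both temperatures. I will image a few hundred nuclei per well every ten minutes, fit a quadratic to each early trace and call its intersection with the baseline onset. Across replicate wells I will compare the interquartile range and the more outlier-sensitive first-to-median interval, then confirm with a native viral gene.

I cannot assume that late stages will sharpen too. If we need degradation rates at normal temperature, I will keep 37°C and accept the blur.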